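Whenever you recognise something by its outline, you also collect whatever else has that outline. In bird tissue, the parasite Leucocytozoon has a giant stage with a thick capsule. But small stages crammed into a blood vessel also make a large, walled mass, so giants get overcounted and blocked vessels get missed.

Or take mitochondria. A less circular profile is normally read as fusion into tubules. Start with round mitochondria, though, and fragmentation can make them less circular as well, probably because they bud. The biology is unrelated, but both cases call for a second kind of evidence.

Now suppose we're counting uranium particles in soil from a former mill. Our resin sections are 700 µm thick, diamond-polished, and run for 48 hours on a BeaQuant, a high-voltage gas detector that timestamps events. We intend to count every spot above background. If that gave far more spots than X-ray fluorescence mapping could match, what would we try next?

Notice that we have defined a particle as a small bright patch, so any other source of patches gets counted. Our version of the packed vessel, or the budding mitochondrion, is an air pocket at the surface. In sections thicker than about 100 µm, pockets can make weak spots, probably by charging and discharging, and the soil then looks richer in particles than it is. Yet you can't discard every unmatched spot, because autoradiography can be much more sensitive than the mapping. Spectra won't reliably sort them, and if you move the section, the pockets come along.

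So go back to the timestamps. For every spot, bright ones included, divide the run into about 25 equal bins. Real particles stay level. Pockets typically climb for four to ten hours and then flatten, and dust or electronic discharges fade. Report steady sources, probable artifacts and unresolved spots as three separate numbers.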